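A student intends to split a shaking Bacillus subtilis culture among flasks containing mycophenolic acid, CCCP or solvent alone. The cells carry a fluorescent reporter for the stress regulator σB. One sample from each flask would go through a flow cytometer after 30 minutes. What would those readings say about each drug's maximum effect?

A cytometer sample captures one point on a response curve. It therefore equals baseline plus the full response multiplied by the fraction present at sampling, and a small reading can mean a weak response or an unfinished one.

In YtvA-deleted cells in a microfluidic mother machine, 60 µg/ml mycophenolic acid takes about three hours to get halfway, roughly ten times longer than 40 µM CCCP's transient response. It is slow in flasks too, although the exact hours there need measuring.

To find that fraction, sample every 10 minutes initially, then hourly until the signal stops climbing, alongside solvent controls. Compare the drugs at their measured peaks or plateaus.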